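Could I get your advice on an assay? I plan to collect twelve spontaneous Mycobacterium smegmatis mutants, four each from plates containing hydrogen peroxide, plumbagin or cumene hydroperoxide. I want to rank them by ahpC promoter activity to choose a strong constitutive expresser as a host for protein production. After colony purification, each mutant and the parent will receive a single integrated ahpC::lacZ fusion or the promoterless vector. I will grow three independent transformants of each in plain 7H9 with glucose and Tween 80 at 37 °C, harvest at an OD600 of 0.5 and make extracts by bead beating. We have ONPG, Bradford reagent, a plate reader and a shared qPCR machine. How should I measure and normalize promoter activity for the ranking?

The twelve mutants come from three different oxidants, but all will be compared in the same unstressed medium at the same density. That matches the goal, since a constitutive host must express strongly without induction. It also means that no added oxidant is present to damage the reporter, and colony purification removes any realistic carryover.

The familiar Miller calculation suits dispersed, easily permeabilized cells whose turbidity tracks their mass. Mycobacteria clump and resist permeabilization, and these mutants may have altered envelopes. Tween should make OD600 adequate for timing the harvest, while bead beating followed by normalization to soluble protein largely cancels differences in breakage. Washing the pellets will keep Tween from disturbing the Bradford assay.

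A mutation in the native ahpC promoter would be invisible to the introduced fusion. That would matter for explaining resistance, but such a mutation would not help drive an introduced production gene either, so the fusion asks the right question. Single integration limits copy number variation, three transformants should expose an aberrant clone, and the promoterless vector covers readthrough and background hydrolysis.

Stable β-galactosidase can accumulate to higher levels in slow growers, and some mutants may alter translation. Either could blur a strictly transcriptional ranking, but accumulated protein is what the host is wanted for. Using qPCR would add the uncertainty of a reference transcript while moving further from that purpose.

I would measure ONPG hydrolysis kinetically at 420 nm in cleared extracts at a fixed temperature, and express the initial rate as nmol per minute per mg of Bradford protein. I would subtract each strain's promoterless value, average its three transformants as the biological replicates and rank by fold change over the parent on the same plate. My two precautions are to confirm that rates scale with extract dilution, since strong expressers could saturate the reading, and to record doubling times so that near ties go to the healthier strain. I am confident this will identify the strong expressers, though close neighbors may remain indistinguishable.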